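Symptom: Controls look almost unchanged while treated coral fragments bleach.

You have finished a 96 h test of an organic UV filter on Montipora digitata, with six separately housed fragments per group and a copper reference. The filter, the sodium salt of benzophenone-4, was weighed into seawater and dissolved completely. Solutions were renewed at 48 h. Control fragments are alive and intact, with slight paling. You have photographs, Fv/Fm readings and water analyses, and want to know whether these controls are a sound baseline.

Healthy-looking controls can mislead when a chemical is delivered in dimethylformamide, which can make this coral eject its digestive filaments without detectably changing survival, tissue cover, colour or Fv/Fm. Here the compound went straight into seawater. No fragment met a carrier solvent, so the seawater controls are the right baseline. Continue with the ordinary checks.

1. Confirm that no control died, that at most one lost tissue, and that initial Fv/Fm was at least 0.45. Slight paling and a small fall in Fv/Fm are normal.

2. Measure each fragment's bleaching as its gain in greyscale brightness between standardized photographs from the start and end.

3. Scale those gains across the whole experiment as 100 × (value − minimum)/(maximum − minimum). Control bleaching should be at most 30%. This figure is a position within your experiment's range and does not tell you how much pigment was lost. The acceptance limits are still proposals, so compare with your own past controls as well.

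4. Inspect the positive control. Copper at 38 µg/L nominal, supplied as 80 µg/L CuCl₂, should cause bleaching while leaving survival and Fv/Fm unaffected. If it did not, check the copper solution and the photography.

5. Compare the analyses of fresh and aged water. Losses above 20% mean that solutions need renewing more often than every 48 h.

6. Calculate recovery as 100 × measured/nominal. Nominal concentrations will serve if recovery stays within 80–120%. Otherwise, report mean measured concentrations.

7. Fit concentration-response curves for bleaching and mortality, and base your conclusion on the lower of the bleaching EC50 and the LC50. If mortality never reached half, report the LC50 as above the highest concentration tested.

If the checks pass, accept the controls and report the bleaching as an effect of the UV filter. There is no need for another control group or a different stock preparation.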